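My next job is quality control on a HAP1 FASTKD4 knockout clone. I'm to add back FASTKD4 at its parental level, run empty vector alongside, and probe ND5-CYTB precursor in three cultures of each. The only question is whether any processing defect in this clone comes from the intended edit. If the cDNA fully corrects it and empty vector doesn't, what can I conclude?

Overexpression might mask an unrelated fault, but I'll be restoring only the parental amount.

All these cultures share an ancestor, so anything it lacks will go unnoticed. That matters when a claim depends on the rest of a family being present. HAP1 can lack FASTKD2, with results varying by lab, and editing can shift other relatives. Anyone studying compensation should therefore measure the family in their own parent and clones.

My question is narrower. If FASTKD2 is silent in the parent, that can't explain why the clone differs from it. If a relative falls because FASTKD4 is gone, that is still a consequence of the edit. Full correction would mean that this clone's defect results from losing FASTKD4, so I'll run the rescue as written.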